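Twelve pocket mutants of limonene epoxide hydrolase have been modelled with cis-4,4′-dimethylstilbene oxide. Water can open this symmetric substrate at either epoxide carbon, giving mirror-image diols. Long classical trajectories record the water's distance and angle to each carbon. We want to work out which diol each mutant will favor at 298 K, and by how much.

Each product accumulates at a rate proportional to exp(−barrier/RT). If bound poses interconvert quickly, both routes share a reactant state, whose energy cancels. Approximating free energies by corrected energies gives the product ratio r = exp(ΔΔE/RT), where ΔΔE = E(unwanted transition state) − E(wanted transition state). Hence ee = (r − 1)/(r + 1) = tanh(ΔΔE/2RT).

Substituting a ratio of attack-ready frames for r assumes that both poses face equal remaining climbs. Aryl substituents can break that assumption, because clashes and conjugation develop at shorter distances than classical water reaches. Counts can then perform at chance level regardless of sampling.

We therefore need the transition states themselves. Cut out 300–350 atoms covering substrate, water, catalytic residues and pocket walls, with mechanistic protonation, hydrogen caps and anchored boundary atoms. Optimize the reactant and both saddle points using B3LYP-D3(BJ)/6-31G(d,p). Each E is a 6-311+G(2d,2p) single point plus zero-point and SMD (dielectric constant 4) corrections from the optimization level.

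Since 2RT is about 5 kJ/mol, comparable to the expected error, trust signs above magnitudes. Evidence remains sparse, so first confirm that known mutants of opposite preference come out correctly.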